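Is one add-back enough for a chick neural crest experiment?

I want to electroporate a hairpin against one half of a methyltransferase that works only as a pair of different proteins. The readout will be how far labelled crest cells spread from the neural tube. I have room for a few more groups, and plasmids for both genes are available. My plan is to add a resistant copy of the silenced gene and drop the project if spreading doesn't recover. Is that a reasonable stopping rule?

The standard single add-back is convincing when it works, but its failure can make you abandon a real phenotype. After ADAT3 knockdown in embryonic mouse cortex, replacing ADAT3 does not restore migration, while supplying it with its untargeted partner ADAT2 does. The leading explanation is too little available ADAT2. More tentative ideas are that unpaired ADAT3 aggregates or is unstable, and that the knockdown lowers ADAT2 itself.

Your methyltransferase may pair up perfectly well with the chick's own protein, but finding out costs you just one extra plasmid. Compare a non-targeting hairpin with your hairpin plus empty vector, resistant target, partner, or both. Include the partner and the pair without silencing to catch overexpression effects, and titrate the target with the partner present.

If the target alone restores spreading, use that simple design. If it takes both, you still have support for an on-target defect. If neither works, check dose and expression and try an independent hairpin. Don't drop the project on the single add-back.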